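Treating everything identically sounds fair, but it rewards whichever candidate the treatment happens to fit.

Take indole, a small molecule that can protect Pseudomonas bacteria from an antibiotic. Give a mutant the dose that protects its parent, and you may see nothing and call the missing gene essential. At another dose, protection returns, possibly because the mutation shifts a balance between defence and stress.

Now take protein production in medaka eggs. Inject two plasmids at the conventional site, the cytoplasm, and they tie. Inject the yolk and one pulls well ahead, perhaps because its promoter thrives in the layer around it. Both times, the verdict depended on a setting that nobody chose for that candidate.

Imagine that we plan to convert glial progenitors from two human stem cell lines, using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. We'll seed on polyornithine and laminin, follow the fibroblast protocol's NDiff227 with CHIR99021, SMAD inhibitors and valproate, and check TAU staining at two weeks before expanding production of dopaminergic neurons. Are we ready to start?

Our progenitors are in the mutant's position, receiving something meant for another cell, and the medium is our conventional injection site. So we should expect to underrate them. Indeed, this recipe leaves very few positive for the dopaminergic marker tyrosine hydroxylase, or TH. Worse, the general neuronal marker TAU would look fine, and we would scale up a poor process.

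Adjusting one dose, as with indole, isn't enough, because the base is also at fault. Glial progenitors belong in B27/Neurobasal, with growth factors but no CHIR99021, SMAD inhibitors or valproate. That buys you around a twelvefold gain in TH efficiency. Fibroblasts suffer when you remove the cocktail, so don't transfer this recipe back to them. For our cells, start doxycycline at 2 µg/mL the day after transduction, keep it on, switch medium on day 3, and count TH on day 14.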